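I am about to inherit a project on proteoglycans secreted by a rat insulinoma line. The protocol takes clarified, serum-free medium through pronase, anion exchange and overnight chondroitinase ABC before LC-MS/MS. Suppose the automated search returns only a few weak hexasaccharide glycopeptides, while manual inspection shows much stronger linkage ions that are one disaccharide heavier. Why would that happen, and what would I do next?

A quick report would say that these cells make few linkage glycopeptides, or that they build an unusually long linkage region. Either claim could turn incomplete digestion into biology. The heavier ions would be octasaccharide remnants, which a search ending at six sugars cannot return.

This shift is known in pronase-digested material from rat insulinoma cells. Even clarified medium without serum can hold nucleic acids, and as polyanions they co-purify with the chains. They can inhibit the lyase and crowd the chromatogram. I am less sure what sets the size of the shift, though it is probably nucleic acid load and enzyme dose. Nuclease treatment followed by heating and washing restores digestion. The last two steps may contribute, so I shouldn't drop them or credit the nuclease alone.

I would begin with the existing files. I'd list remnants from six through fourteen sugars, with their sulfated and sialylated forms, accept matches within 15 ppm, and verify them myself. Summing intensity by size would show how much the first search missed.

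Next I would take 20 µg of glycosaminoglycan that hasn't seen lyase and add 20 mU benzonase in 50 mM Tris-HCl, pH 8.0, containing 1 mM CaCl2 and 2 mM MgCl2. After 2 hours at 37 °C, I'd heat-inactivate it and centrifuge at 500 × g for 2 minutes. The supernatant would go onto a 10 kDa filter for three 5-minute water washes at 5000 × g. If short chains mattered, I'd try a smaller cutoff, since they could slip through. Then I'd add chondroitinase ABC and repeat the broad search, because some long remnants can remain.

If that didn't help, I'd test fresh or extra lyase against a standard and look for hyaluronan, a possible competitor. For this project, I'll budget the extra three hours and use both the cleanup and the wider list from the first sample.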